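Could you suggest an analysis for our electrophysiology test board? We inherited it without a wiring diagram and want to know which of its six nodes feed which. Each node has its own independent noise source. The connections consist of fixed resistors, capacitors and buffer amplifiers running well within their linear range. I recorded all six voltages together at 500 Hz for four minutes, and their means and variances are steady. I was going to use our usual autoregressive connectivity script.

Your usual approach suits this board. Autoregressive measures become risky when some couplings are nonlinear, because they can then invent links across the network that survive surrogate testing. That would call for a cross-check with partial mutual information on mixed embedding. Your components operate linearly and are driven by noise, so you can go ahead with partial directed coherence (PDC).

1. Fit one multivariate autoregressive model to all six voltages, choosing its order by the Bayesian information criterion.
2. From the coefficient matrices A_m, form A(f) = I − Σ_m A_m exp(−2πifm/500), where I is the identity matrix.
3. Calculate PDC from node j to node i as |A_ij(f)|²/Σ_k|A_kj(f)|².
4. Repeat on at least 100 surrogates with each channel's phases independently randomised, and keep the links that exceed your significance threshold.

Reports on these measures vary between labs, so check the script on about 100 simulated linear recordings with known wiring and your record length and spectra. Absent connections should appear no more often than roughly your significance level.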